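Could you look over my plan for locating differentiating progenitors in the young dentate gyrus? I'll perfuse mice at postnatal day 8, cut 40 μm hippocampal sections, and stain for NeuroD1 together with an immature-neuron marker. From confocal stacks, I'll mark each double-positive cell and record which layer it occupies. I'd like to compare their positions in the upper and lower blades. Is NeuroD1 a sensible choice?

It is. NeuroD1 misleads when its bulk mRNA is used to follow neurogenesis in cultured slices from week-old mice, where the level holds steady as most new granule cell production disappears. You will be identifying individual cells in tissue fixed in the animal, with a second marker, so nothing depends on a bulk transcript level. Use doublecortin as that marker, confirm through the stack that each NeuroD1-positive nucleus belongs to the labelled cell body, and apply the same thresholds to both blades. Go ahead with your staining.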